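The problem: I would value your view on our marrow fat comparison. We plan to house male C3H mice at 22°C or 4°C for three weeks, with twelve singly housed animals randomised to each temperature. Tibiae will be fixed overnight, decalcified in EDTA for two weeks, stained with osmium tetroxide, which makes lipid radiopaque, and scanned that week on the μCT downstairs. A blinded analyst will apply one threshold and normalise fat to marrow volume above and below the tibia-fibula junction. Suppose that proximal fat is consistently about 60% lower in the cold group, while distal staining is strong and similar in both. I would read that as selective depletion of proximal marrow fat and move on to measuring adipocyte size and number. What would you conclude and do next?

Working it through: A consistent 60% difference between randomised groups of twelve is unlikely to be noise, so I want to know whether the method could manufacture the regional pattern.

Could leftover mineral be passing for osmium? Two weeks in EDTA is normally enough for a mouse tibia, and I see no reason for residual bone to produce such a large difference between identically processed groups. Could the denominator have changed? Cold can cost trabecular bone, but marrow volume would have to grow two and a half times to explain this result alone, which is implausible. Single housing applies to both groups, and blinding with one threshold removes the obvious analyst bias.

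Poor osmium penetration is a more serious thought, because dense fat can consume the reagent before its centre is stained. Yet the distal marrow, where fat is densest, stains strongly. To create the proximal result, penetration would have to fail selectively in cold animals in the more open end of the bone. I cannot find a good reason for that.

What about the distal similarity? Tightly packed adipocytes could shrink somewhat while their voxels stayed above threshold, so the scan might miss a modest loss there. That limits how literally I can take "unchanged", but I doubt it would conceal anything approaching 60%. Measuring adipocyte size and number is already the next step, and it addresses that very question without another experiment.

The biology also fits. I know, as background rather than from these data, that proximal tibial fat in mice is relatively responsive, that distal fat is more stable, and that C3H mice have plenty of proximal fat to lose. Housing at 22°C is itself mildly cool for a mouse, but that leaves the comparison with 4°C valid.

I am fairly confident that the proposed reading is right: cold selectively depleted proximal marrow fat, with distal fat comparatively spared. I would go straight on to adipocyte size and number in both regions, to learn whether the loss reflects smaller cells, fewer visible cells or both.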